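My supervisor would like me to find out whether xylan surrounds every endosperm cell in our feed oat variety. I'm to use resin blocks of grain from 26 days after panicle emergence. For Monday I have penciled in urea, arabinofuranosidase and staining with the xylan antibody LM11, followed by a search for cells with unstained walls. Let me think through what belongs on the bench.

I need NaOH. In resin-sectioned oat at this age, the enzyme leaves three to four cell layers almost unstained beneath the aleurone, the endosperm's boundary layer, though they stain strongly after alkali. I'd be counting false negatives. With a different cereal or age, I'd compare pretreatments first.

After washing off the urea, I'll use 0.05 M NaOH at room temperature for 90 minutes, then rinse to neutral. A duplicate also gets xylanase, 1 mg/mL for one hour, before blocking and LM11. If it goes dark, I'll count cells on its undigested partner.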